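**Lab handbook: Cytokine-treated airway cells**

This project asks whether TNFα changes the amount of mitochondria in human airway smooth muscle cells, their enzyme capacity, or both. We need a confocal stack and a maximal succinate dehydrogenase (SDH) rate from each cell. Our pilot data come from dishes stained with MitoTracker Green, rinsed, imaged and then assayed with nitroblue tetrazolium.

1. **Repeat the pilot rates in unstained sister dishes.** MitoTracker Green can lower SDH activity even after rinsing and with an artificial electron carrier. There is no established correction.
2. **Label new cultures with CellLight Mitochondria-GFP.** This matrix marker has no detected effect on the rate. Give the manufacturer's dose for 24 hours at 37 °C, wash with PBS, and withdraw serum for 48 hours.
3. **Collect 0.5 µm slices, deconvolve and threshold.** Mitochondrial volume divided by cell volume gives volume density. Exclude pilot volumes, because GFP reads higher than MitoTracker.
4. **Supply saturating substrate to reveal capacity.** Use 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate, pH 7.4, at 22 °C.
5. **Follow optical density at 570 nm for about eight minutes.** Subtract the succinate-free slope to remove background. Divide by (26,478 M⁻¹ cm⁻¹ × path length in cm), then by volume density.
6. **Compare GFP and unlabelled rates in 20–30 cells each.** Support for this label is still slim.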